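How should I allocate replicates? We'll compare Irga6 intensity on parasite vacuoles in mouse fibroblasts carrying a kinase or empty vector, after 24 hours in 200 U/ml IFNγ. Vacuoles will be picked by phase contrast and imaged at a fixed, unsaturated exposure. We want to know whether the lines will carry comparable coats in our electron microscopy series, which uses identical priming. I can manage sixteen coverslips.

Looking for a difference under a powerful stimulus raises the question of whether surplus capacity will absorb it. Here it may: 200 U/ml can conceal a kinase's effect, probably by supplying excess target. Anyone asking whether the kinase can inhibit loading would need intensities near threshold, around 0.3 U/ml.

But that concealment misleads only when the conclusion reaches beyond the dose tested. You want to know what the coats are like under exactly this priming. If abundant Irga6 evens them out, it will do so in your microscopy series too. You are also measuring amounts, so a thinner coat won't pass as a full one.

Spend all sixteen coverslips at 200 U/ml, as four independent experiments with duplicates of each line. Measure 20–40 vacuoles per line each time, subtract background, and report the kinase-to-vector ratio with a confidence interval across experiments.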